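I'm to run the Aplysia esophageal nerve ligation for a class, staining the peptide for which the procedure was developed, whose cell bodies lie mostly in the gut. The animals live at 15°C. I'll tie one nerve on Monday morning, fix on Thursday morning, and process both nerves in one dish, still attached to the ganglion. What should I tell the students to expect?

Variation between staining batches won't matter, since tied and control nerves share a dish.

I do get just one look, and a look that comes before a slow response makes it seem absent. Bacteria that release hydrogen sulfide slowly are mistaken for non-producers when their indicator strip is read too early. This nerve can mislead likewise, showing nothing at one day and inconsistent changes at two.

That requires fixing before the change has developed, though. Monday to Thursday is 72 hours, the interval known to work for this peptide, nerve and temperature. I'll keep the schedule. The students should expect the ganglion-side segment to be fainter than the control, probably from degeneration, perhaps with some staining left. The gut side should look about the same as the control.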